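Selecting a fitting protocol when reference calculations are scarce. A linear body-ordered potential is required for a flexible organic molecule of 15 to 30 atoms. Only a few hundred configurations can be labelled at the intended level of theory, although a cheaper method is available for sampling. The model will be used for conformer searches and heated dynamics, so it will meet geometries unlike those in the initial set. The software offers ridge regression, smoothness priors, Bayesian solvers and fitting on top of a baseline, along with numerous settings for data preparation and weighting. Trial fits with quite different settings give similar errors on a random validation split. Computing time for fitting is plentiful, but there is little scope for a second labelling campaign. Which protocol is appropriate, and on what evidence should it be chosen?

I would use Bayesian linear regression with a smoothness prior, isolated-atom reference energies and a repulsive core, and choose its settings in a full rehearsal with the cheap method. Random validation splits mainly measure interpolation, so their agreement says little about unfamiliar geometries.

Build a pool from conformer searches, torsion scans and dynamics somewhat hotter than the intended use. Select a few hundred diverse frames by leverage or farthest-point sampling, and label them cheaply. Start with correlation order 3, degree 8 to 12 and a 5 Å cutoff, using energies and forces and downweighting highly strained frames.

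Fix the one-body terms to ground-state atomic energies from whichever method supplies the labels, with no centering or intercept. Mean-centering may validate slightly better, but it makes free atoms as stable as the molecule and can turn unsampled torsional barriers into dips. The benefit for dynamics is less certain, so check it in the rehearsal.

Compare protocols on errors for entire withheld conformer families, survival in repeated hot trajectories, bond and torsion scans beyond the training range, and whether conformer searches produce false minima. Add the geometries that expose failures, and repeat. Prefer the smoothest model that passes, aiming for conformer energies within about 0.5 kcal/mol.

Only then spend the expensive labels, reserving about 15 percent for a structurally distinct test. Recheck stability after refitting, since the rehearsal is only a proxy, and treat Bayesian uncertainties as rankings unless calibrated.

If the cheap method is affordable in production, fitting the difference from it is often more accurate and robust. Otherwise, a linear potential trained on thousands of cheap labels can serve as the baseline, and the sum remains linear.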